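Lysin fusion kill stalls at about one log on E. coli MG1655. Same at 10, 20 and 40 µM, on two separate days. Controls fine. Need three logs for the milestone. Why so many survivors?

My best bet is a tolerant subpopulation, since a flat response from 10 to 40 µM argues against too little enzyme. Stationary-phase cells are often much harder for these fusions to penetrate. Dilute the overnight culture 1:1000, harvest at an OD600 of about 0.3, wash, and test at 10^6 CFU/mL.

Next is the buffer, because salt, magnesium and carried-over medium hinder outer membrane entry. Even without salt, buffer identity and pH can shift killing by logs for some fusions. The best combination is hard to predict, so try 20 mM HEPES and 20 mM Tris without added salt, each at pH 7.4 and 8.0, set at assay temperature. Third is aggregation, which either caps the soluble dose or shelters cells in clumps. Check treated cells under the microscope, and spin the enzyme in assay buffer to see how much stays soluble. If either looks bad, try 1 to 5 µM.

To separate these in one experiment, compare your current cells with washed exponential cells, each in your current buffer, those four buffers, and pH 7.4 HEPES with 0.5 mM EDTA, with matching enzyme-free controls. Plate at 30, 60 and 180 minutes and at six hours, since killing may simply be slow. Also redose one tube at 60 minutes, as a further drop suggests the enzyme is losing activity.

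If only EDTA gets you to three logs, outer membrane entry is the limit. Keep it in the formulation if the milestone allows, and otherwise try a different peptide.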